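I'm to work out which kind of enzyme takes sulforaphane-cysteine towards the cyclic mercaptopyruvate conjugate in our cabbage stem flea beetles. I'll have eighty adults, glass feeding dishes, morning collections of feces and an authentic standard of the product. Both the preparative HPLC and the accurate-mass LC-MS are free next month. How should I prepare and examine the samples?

Misidentifying the peak is the obvious fear, but the standard takes care of that.

What it can't tell me is when the molecule formed. I'll be inferring events inside an animal from material handled outside it, and unstabilised material drifts away from its starting state. Platelets in citrated blood do so by clumping on a mixer, until the count misrepresents the patient.

My drift would be chemical. These feces contain a 4-amino analogue that spontaneously becomes the mercaptopyruvate conjugate during purification, at an unmeasured rate. If I purified first, I'd lose precursor, gain product, and credit an aminotransferase with removing nitrogen that may have left in my fractions.

Since isolation can't demonstrate transamination, I'll inject fresh crude extract first, watching the negative ions at 295.025 for the amino form and 296.009 for the product. I'll reinject after any cleanup. Then I'll feed the [¹³C₃,¹⁵N]cysteine conjugate, because carbon labels alone can't follow nitrogen. If the amino form gains four daltons and the product three, enzymes that oxidise amino groups will head my list.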